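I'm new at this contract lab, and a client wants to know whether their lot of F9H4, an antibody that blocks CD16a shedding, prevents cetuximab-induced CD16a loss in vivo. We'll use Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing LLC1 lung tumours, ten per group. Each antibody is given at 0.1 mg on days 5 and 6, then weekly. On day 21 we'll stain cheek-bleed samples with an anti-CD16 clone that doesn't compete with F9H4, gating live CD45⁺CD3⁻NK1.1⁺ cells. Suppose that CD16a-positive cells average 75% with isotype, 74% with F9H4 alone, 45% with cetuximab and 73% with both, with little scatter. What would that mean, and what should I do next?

The inference takes on trust that lost staining means lost receptor. The best case against it is that cetuximab's Fc occupies CD16a and hides the detection epitope, and that F9H4 restores staining merely by keeping cetuximab off. A clone that doesn't compete with F9H4 could still compete with IgG, and the last dose falls only about a day before bleeding.

That case is weak here. Cetuximab does not bind mouse EGFR, so it should circulate mostly as monomer, at tens of micrograms per millilitre. Monomeric IgG1 binds CD16a weakly and dissociates quickly during washing, whereas a staining antibody binds tightly. Masking would struggle to turn thirty percent of NK cells negative. It would also require F9H4 to exclude cetuximab while leaving the overlapping detection site free, an extra assumption that nothing in these numbers demands.

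Could F9H4 simply raise staining regardless of cetuximab? Alone it gives 74% against 75%, so there is no sign of that, although percentages can conceal changes in brightness. Substantial depletion of CD16a-positive cells by F9H4 should also have shown in that arm. The gate does not depend on CD16, so cells that lose the receptor are still counted. Shedding in the tube is possible, but handling alone would affect the controls too, and blood offers cetuximab essentially no target to cluster on.

The size of the effect leaves little to argue about. Cetuximab costs 30 points without F9H4 and one point with it, across ten mice per group with little scatter. Redistribution of NK subsets could contribute, and surface staining cannot separate cleavage from internalisation, but the client asked whether the lot prevents loss. Neither mechanism nor tumour control has to be established to answer that.

I would read this, with good confidence, as showing that the lot almost completely prevents cetuximab-induced loss of surface CD16a on circulating NK cells at day 21. Run the study as designed and, if those numbers come back, report that conclusion with the individual mouse values and the cetuximab-by-F9H4 interaction from a two-way ANOVA. No further experiment is needed.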